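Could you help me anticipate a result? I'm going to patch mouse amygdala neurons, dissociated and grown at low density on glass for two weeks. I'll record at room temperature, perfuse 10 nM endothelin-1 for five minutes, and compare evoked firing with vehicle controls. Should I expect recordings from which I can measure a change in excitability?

What I look for first is whether a treatment also acts on the structure supporting the cells, because disturbing that can suppress a readout as convincingly as true inhibition. Your dose would do so in an acute amygdala slice. There, 1 nM or more makes blood vessels contract, the recording falters, probably because the tissue shifts, and spikes are lost. That is why slice work stays near 200 pM.

But this requires vessels embedded around the neuron, and dissociated cells on glass have none. The vascular ceiling doesn't apply to you.

I would therefore expect usable recordings, although slice results can't tell you the size or direction of any response in culture. Go ahead at 10 nM with your normal quality criteria, and measure the change against vehicle.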